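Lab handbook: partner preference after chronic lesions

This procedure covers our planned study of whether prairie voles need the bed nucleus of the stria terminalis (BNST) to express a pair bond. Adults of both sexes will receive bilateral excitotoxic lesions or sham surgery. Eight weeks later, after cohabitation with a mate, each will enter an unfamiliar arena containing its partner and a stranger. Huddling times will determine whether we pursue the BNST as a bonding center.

1. Screen for seizures before interpreting huddling. Bilateral diphtheria toxin A ablation of BNST GABAergic neurons makes essentially all male mice epileptic within two months. Voles with excitotoxic lesions may or may not respond similarly.
2. At eight weeks, film both groups through a transfer to a new cage. New surroundings bring out the seizures in mice, and a vole lying still after one could be scored as huddling.
3. Score blind on the modified Racine scale (1, facial movements; 2, head nodding; 3, unilateral forelimb clonus; 4, bilateral clonus with rearing; 5, falling; 6, death). Watch the preference videos too, since one session can miss sporadic events.
4. Review unexplained deaths, because the mouse epilepsy is often fatal.
5. If you see seizure signs or unexplained stillness, start with synchronized video and EEG during the preference test in some animals from each group. Calculate preference with and without seizures and recovery periods.
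6. If the voles seize, report the effect of a lesion that also causes epilepsy, and hold off on calling the BNST a bonding center.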